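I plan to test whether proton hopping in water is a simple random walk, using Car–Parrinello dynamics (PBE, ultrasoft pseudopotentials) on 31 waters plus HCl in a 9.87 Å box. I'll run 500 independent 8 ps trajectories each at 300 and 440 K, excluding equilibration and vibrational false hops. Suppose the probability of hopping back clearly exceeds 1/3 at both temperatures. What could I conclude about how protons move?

My baseline is that hydronium donates three hydrogen bonds, so a memoryless walk among equivalent neighbours returns one time in three. Rattling within a bond would inflate that, but those events are excluded.

What else does the HCl bring? It adds chloride at about 1.7 M, and a contact ion pair leaves hydronium only two water acceptors, making the memoryless return probability one half. If roughly a tenth to a fifth of hops started from such pairs, the baseline would rise only to about 0.35 to 0.37. That matters for a marginal excess but would not explain a large one, and I can check by sorting the existing hops by distance from chloride.

PBE also overstructures water at 300 K, which could prolong the memory of the previous partner. However, the liquid is much more mobile at 440 K, so persistence there argues against sluggishness being the whole explanation.

I would conclude that proton hopping in this simulated acid is not a simple random walk. Successive hops are correlated, favouring return, so treating them as independent would overestimate the hopping contribution to diffusion. The size of the bias applies to this functional and concentration, and it does not identify the structural cause.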